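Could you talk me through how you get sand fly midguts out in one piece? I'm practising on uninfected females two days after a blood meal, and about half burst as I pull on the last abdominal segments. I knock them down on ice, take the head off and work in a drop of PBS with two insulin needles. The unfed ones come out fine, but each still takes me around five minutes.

At two days the gut is still stretched around the blood meal, so it's probably bursting as you drag it through the narrow end of the abdomen. For fed females, open the cuticle first and peel it away from the gut.

Remove the head, legs and wings, and lay the fly on her side in enough PBS to cover her. Anchor the thorax with one needle. With the other, bevel almost flat, nick the cuticle where thorax meets abdomen and tease it open along the side, pointing away from the blood. Then loosen the last two segments and draw them back slowly. If anything resists, stop and free it. Move the gut by the hindgut or in a droplet, without touching the bulge.

Insulin needles cut very easily, so try minuten pins in holders, or fine forceps for the cuticle. A quick dip in PBS with a trace of detergent, followed by a rinse, stops the flies floating. Chill only a few at a time and use a fresh drop after any burst.

Five minutes is fine while learning, and a minute or two comes with practice. If they keep bursting, work on day three females, which have less blood left, then move back to day two. For the real experiment, allow spare flies and give each its own drop, so one rupture can't contaminate the rest.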